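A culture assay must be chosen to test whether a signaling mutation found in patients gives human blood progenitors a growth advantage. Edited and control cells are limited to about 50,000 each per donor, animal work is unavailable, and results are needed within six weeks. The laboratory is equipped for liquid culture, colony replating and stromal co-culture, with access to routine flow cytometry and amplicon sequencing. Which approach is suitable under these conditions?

Use a competitive liquid culture and follow the mutant allele fraction by amplicon sequencing. It needs few cells, takes about four weeks, and detects modest advantages because mutant and control cells share the same well.

1. Use at least three donors. Ideally, give control cells a silent edit at the same site, which controls for editing stress and provides a distinct sequence to count.
2. Two to three days after editing, mix about 40,000 cells of each type and sample immediately for the baseline. Incomplete editing is acceptable because the readout is the change in the ratio of mutant to silent alleles.
3. Divide the mixture into triplicates under four conditions, at about 6,000 cells per well. Use serum-free medium with SCF, FLT3 ligand and TPO at 50 to 100 ng/mL each, and the same medium with a tenth of those concentrations. Saturating cytokines can hide a signaling advantage, so also limit any cytokine specific to the affected pathway. For the other two, use SCF plus FLT3 ligand with and without 10 ng/mL IL-3. Cytokine choice can reverse the result: iPSC-derived KRAS(G13C) progenitors can do better than wild type in SCF plus FLT3 ligand but fall behind with IL-3. The evidence is mixed and may not apply to primary cells or other mutations, so check the direction in each medium.
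4. Feed twice weekly and keep cultures below about one million cells per mL. Count and sample weekly to day 21 or 28, aiming for at least 5,000 cells per DNA sample, and check CD34 and myeloid markers by flow.
5. Sequence all time points together and plot the log allele ratio against time, treating donors as the replicates. A consistent rise supports an advantage in that medium, while cell counts distinguish expansion from better survival in a declining culture.

Colony replating is the best use of the remaining cells. Plate 500 to 1,000 per dish in triplicate and replate equal numbers every 12 to 14 days. It becomes the preferred main assay if the expected effect is on self-renewal, and the separate cultures can reveal an effect of secreted factors that competition would mask.

Stromal co-culture is preferable if the cells survive poorly in suspension or the advantage is thought to depend on the niche, but a full long-term culture-initiating cell assay would overrun six weeks.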